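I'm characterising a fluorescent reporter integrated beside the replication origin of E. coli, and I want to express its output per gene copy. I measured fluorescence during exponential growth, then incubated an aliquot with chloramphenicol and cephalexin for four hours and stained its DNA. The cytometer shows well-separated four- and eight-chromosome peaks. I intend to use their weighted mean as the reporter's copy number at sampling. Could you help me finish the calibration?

Those peaks form as forks finish in cells that cannot divide, leaving one chromosome for every origin. That includes origins made after the drugs went in. Chloramphenicol shuts down translation quickly, yet permits initiation for longer than rifampicin, and the late rounds produce equally clean peaks. Your copy number may be around a quarter too large, making the reporter look weaker per copy.

1. Regrow the strain, measure reporter output, and immediately treat an aliquot with 300 µg/ml rifampicin and 36 µg/ml cephalexin.
2. Allow about four hours, confirming that the DNA peaks are distinct and no longer changing.
3. Compute copy number as Σ n·f(n), with f(n) the share of cells holding n chromosomes. Divide mean output per cell by this value.
4. Treat a parallel aliquot with 200 µg/ml chloramphenicol and cephalexin, and compare the means. Experience varies among labs, so check the excess yourself instead of assuming a correction.

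Until then, provided forks finished and division stopped, your present copy number is an upper bound and your output per copy is a lower bound.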